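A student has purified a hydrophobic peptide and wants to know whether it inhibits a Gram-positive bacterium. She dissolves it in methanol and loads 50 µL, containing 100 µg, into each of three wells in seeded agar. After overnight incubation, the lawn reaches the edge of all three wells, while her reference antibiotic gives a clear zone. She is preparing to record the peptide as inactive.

**1. Do these wells justify her conclusion?**

No. A hydrophobic peptide can give its largest zone at a low dose and none at ten times that dose. Poor solubility alone would predict a plateau, since a saturated solution keeps supplying compound, but that prediction can fail. The evidence for this is narrow, and its cause and frequency are unknown, so she must check her own peptide.

**2. What should she put on the next plates?**

She should load 0.05, 0.5, 5, 50 and 100 µg from the same stock, each in 50 µL, alongside methanol alone. If a dilution inhibits beside a blank 100 µg well, neither spoiled stock nor an insensitive lawn explains the blank.

**3. If some doses inhibit, how should she describe the activity?**

She should add twofold steps above and below the best dose until she has located both ends of the active range. She then plots everything, blanks included, and reports the lowest active, best and highest active doses with their concentrations. She should not fit a saturating curve across a decline.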